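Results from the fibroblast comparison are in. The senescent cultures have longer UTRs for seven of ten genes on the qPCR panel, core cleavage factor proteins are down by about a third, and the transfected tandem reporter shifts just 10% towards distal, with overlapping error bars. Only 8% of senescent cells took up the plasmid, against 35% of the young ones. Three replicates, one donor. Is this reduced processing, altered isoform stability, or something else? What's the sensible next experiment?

Reduced processing is my best bet, but these data can't exclude altered stability. The reporter is inconclusive, since the transfected 8% may be your least senescent cells, and transient poly(A) reporters can understate differences between cultures. I'd measure new endogenous RNA next.

- Label with 200 to 500 µM 4sU for 20 to 30 minutes, then run your distal/common qPCR on labelled and total RNA. Lengthening in new RNA supports processing, while lengthening only in total RNA points to stability.
- Include quiescent young cells, because arrest alone lengthens UTRs and lowers cleavage factors.
- Add an unlabelled control, since senescent cells may yield little labelled RNA. Chromatin-associated RNA is the fallback.

If it's processing, confirm in two more donors and test whether a comparable knockdown in young cells reproduces it. If it's stability, measure isoform half-lives with a uridine chase. If you revisit the reporter, integrate an inducible version with piggyBac before the cells senesce, and see whether the shift grows.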